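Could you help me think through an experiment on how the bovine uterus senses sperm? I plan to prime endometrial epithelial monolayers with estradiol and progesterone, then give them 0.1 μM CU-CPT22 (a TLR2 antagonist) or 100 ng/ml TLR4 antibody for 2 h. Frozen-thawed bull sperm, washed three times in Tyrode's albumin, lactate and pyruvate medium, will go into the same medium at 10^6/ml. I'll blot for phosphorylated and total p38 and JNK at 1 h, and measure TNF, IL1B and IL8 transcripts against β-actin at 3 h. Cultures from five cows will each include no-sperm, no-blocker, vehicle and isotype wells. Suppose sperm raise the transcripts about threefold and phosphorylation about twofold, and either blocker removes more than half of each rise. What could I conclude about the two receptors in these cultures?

It helps to follow the sperm into the well. They have been thawed and washed three times, and they then meet whatever blocker remains over the epithelium. Sperm carry TLRs too, so a blocker could conceivably slow them and weaken the stimulus. To explain your result, though, both a low dose of a small molecule and an unrelated antibody would have to remove over half the effective stimulus within the first hour. That seems unlikely at these concentrations, especially on a monolayer, where sperm have no mucus barrier to cross and also reach cells by settling. A look at motility and attachment at 1 and 3 h would check it cheaply.

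The epithelial cells, meanwhile, experience hormone priming, two hours with blocker and an albumin-containing medium, followed by sperm and anything carried with them. Endotoxin in the albumin or leftover extender could stimulate TLRs. However, your no-sperm wells see the same medium, and three washes should dilute soluble semen components by roughly a thousandfold or more, so these are unlikely to produce a threefold rise. Some sperm will be damaged or will begin capacitating during incubation, but that is part of a frozen-thawed stimulus, and your sampling times suit early kinase and transcript responses without prolonged deterioration.

Provided the vehicle and isotype wells respond like the no-blocker wells, you could conclude that TLR2 and TLR4 both contribute to sperm-induced p38 and JNK phosphorylation and TNF, IL1B and IL8 expression in these primed cultures, most likely acting on the epithelial side. Since each blocker removes more than half, the contributions don't look simply independent and additive, which fits cooperation or shared downstream signalling. The result wouldn't establish that the receptors form a complex, that sperm bind them directly, or that p38 and JNK cause the transcript rises.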